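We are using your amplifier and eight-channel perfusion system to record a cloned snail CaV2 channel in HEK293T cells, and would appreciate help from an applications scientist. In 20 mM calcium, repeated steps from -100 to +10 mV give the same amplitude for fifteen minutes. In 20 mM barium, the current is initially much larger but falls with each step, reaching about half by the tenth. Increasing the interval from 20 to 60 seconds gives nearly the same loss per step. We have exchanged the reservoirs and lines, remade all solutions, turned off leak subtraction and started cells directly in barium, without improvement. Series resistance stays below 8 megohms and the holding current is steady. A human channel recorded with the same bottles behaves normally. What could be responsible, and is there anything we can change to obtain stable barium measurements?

The likeliest cause is a property of the snail channel itself: some snail calcium channels have a use-dependent decay in barium that brief, strong hyperpolarization prevents. The mechanism is unknown. Equal loss per step at both intervals points to use rather than elapsed time, and your controls argue strongly against the amplifier or perfusion.

First, add a 50 ms prepulse to -200 mV immediately before every test step. It may not work for your clone, so repeat +10 mV every 30 seconds with and without it in each ion. If it steadies barium currents and leaves calcium currents unchanged, use it for every ion and channel you compare. Watch the leak, since -200 mV can stress seals.

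If the decay persists, we suggest stabilizing each cell in calcium, switching to barium at -100 mV without test pulses, and using the shortest steps that reach peak, often 10 to 20 ms. Compare ten short steps with ten of your usual length in separate cells. If short steps preserve the current, limit time spent depolarized. If the loss is equal, limit the number of steps. Return to calcium afterward, since recovery there could provide a reset between runs.

Next, try 2 to 5 mM barium, which should help if the loss depends on barium entry. You could also test 20 mM strontium, or add 0.5 to 1 mM calcium to the barium. These changes affect amplitude and voltage dependence, so match solutions across the channels you compare.

If currents in pure barium remain unstable, randomize test voltages and normalize each response to the mean of flanking +10 mV references, or use only the first response from each cell. In that case, use calcium for drug or modulation experiments requiring a steady baseline.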